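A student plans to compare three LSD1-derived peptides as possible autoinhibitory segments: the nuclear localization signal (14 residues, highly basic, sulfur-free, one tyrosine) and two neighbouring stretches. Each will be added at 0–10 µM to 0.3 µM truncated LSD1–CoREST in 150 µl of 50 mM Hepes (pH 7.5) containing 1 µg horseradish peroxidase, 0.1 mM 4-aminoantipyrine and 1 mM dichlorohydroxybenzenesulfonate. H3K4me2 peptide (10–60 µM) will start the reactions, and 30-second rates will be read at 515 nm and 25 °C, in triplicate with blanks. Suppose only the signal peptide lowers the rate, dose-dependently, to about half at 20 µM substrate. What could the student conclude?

Each demethylation by LSD1 releases one hydrogen peroxide, which the peroxidase uses to couple aminoantipyrine and the phenol into a red dye. The rate at 515 nm therefore follows demethylation as long as the peroxidase keeps up.

Could the signal peptide be slowing this reporting step? It would have to divert about half the oxidant or disable nearly all the peroxidase. It has no cysteine or methionine to consume peroxide. Its single tyrosine can be oxidised by peroxidase, but at 10 µM or less it competes with at least a hundredfold excess of the phenolic reagent. The peroxidase is also in large kinetic excess. At roughly 0.15 µM and many turnovers per second, it has around a hundred times or more the capacity needed for 0.3 µM LSD1 turning over a few times per minute. Even losing half its activity would barely alter the measured rate, so the decrease can reasonably be assigned to the demethylase.

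The dose dependence and the inactivity of both neighbouring stretches show that this is a property of the signal peptide rather than of adding any peptide. It also makes chemical sense, since LSD1 binds the basic H3 tail in an acidic cleft that another basic sequence could occupy. The 10–60 µM substrate series will help establish the mechanism: competition would raise the apparent Km while leaving Vmax unchanged, with weaker inhibition at higher substrate concentrations.

The student could conclude that the nuclear localization signal peptide, alone among the three, inhibits LSD1–CoREST demethylation of H3K4me2 peptide, with half inhibition at roughly 10 µM when substrate is 20 µM. That makes it the candidate autoinhibitory segment among those tested.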